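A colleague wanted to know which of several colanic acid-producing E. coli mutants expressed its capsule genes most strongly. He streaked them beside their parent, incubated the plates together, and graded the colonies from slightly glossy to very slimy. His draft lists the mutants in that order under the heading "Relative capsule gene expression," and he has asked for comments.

These grades describe the colonies, but they leave the expression ranking undetermined. Sliminess can mainly reflect polymer that cells release. A mutant that keeps its capsule attached may look modest while transcribing the genes far more strongly. Reversing the list would be equally unjustified.

He should measure *wza* by RT-qPCR in exponential and stationary cultures matched to the plate conditions, normalizing to 16S rRNA and then to the parent. During harvest, he should keep any cloudy supernatant, because encapsulated cells can stay suspended and would otherwise be missing from the sample.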